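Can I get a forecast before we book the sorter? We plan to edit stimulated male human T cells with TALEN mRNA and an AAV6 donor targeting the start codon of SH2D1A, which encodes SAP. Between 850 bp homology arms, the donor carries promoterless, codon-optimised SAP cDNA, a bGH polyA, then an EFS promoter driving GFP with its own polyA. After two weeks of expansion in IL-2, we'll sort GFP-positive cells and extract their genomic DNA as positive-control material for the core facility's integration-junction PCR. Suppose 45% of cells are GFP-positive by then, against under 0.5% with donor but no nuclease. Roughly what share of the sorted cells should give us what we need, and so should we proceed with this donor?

The sorter will see green fluorescence, and in this donor GFP has its own promoter. A cell can therefore glow wherever the cassette sits, while your PCR needs it joined to the SH2D1A locus. The question is how much of that 45% could come from somewhere else.

Unintegrated AAV can express GFP, but two weeks of T cell division should dilute it heavily. Random integration could also persist. Both occur without nuclease, however, and that control gives under 0.5%, so together they would explain only about one in a hundred of your green cells.

That control cannot reveal donor captured at breaks made by the TALENs. Some vector may enter off-target cuts, or join the intended cut through its ends without using homology. These are real possibilities, but paired TALENs are fairly selective, and dividing T cells given 850 bp arms are well placed for homologous repair. I would expect such events to account for a minority.

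You might also worry that the inserted cDNA will express SAP poorly, since it relies on the native promoter and has lost its introns and usual untranslated tail. That would matter for a functional rescue, but a junction PCR responds only to DNA joined in the right arrangement. Nor is there a second allele to consider, since the gene is X-linked and the cells are male. Even a modest share of incorrect cells would leave abundant template.

I would expect roughly 90% of the sorted cells to carry the targeted junction, so proceed with this donor and book the sorter. Before handing over the DNA, run the junction PCR once, with one primer outside the homology arm and one inside the insert, using DNA from the cells without nuclease as the negative. The exact percentage is an estimate and could be ten points lower, but I am very confident that the material will serve as a positive control.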